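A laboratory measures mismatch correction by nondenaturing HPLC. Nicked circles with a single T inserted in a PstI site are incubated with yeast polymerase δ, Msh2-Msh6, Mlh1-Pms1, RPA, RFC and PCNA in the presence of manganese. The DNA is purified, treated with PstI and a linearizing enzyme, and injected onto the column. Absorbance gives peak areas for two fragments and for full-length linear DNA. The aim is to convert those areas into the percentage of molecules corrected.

Absorbance tracks DNA mass, so percent cleaved is C = 100 × summed fragment areas / (summed fragment areas + full-length area).

Two populations contribute. In one, S, synthesis has restored the site. In the other, N, the insertion remains, but Mlh1-Pms1 has nicked its strand within about five nucleotides. PstI then nicks the insertion-free strand, and the molecule falls apart. Thus C(complete) = S + N.

Isolating N requires eliminating synthesis while preserving incision. Incision needs Msh2-Msh6, PCNA and RFC as well as Mlh1-Pms1, so polymerase alone must be withheld:

S ≈ C(complete) − C(no polymerase).

The relation is approximate because polymerase may repair some molecules counted in the blank. Report both terms. The correction matters most when S is small.

Now consider withholding Msh2-Msh6. N vanishes, while strand displacement by polymerase δ can grow, because Msh2-Msh6 normally limits it by binding PCNA. Subtracting this value would leave N uncorrected and remove too much displacement.

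Finally, S can include synthesis that required no mispair recognition. Msh2-Msh6(F337A) is defective in recognition yet still limits displacement, so the mispair-dependent part should disappear when it replaces wild type.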